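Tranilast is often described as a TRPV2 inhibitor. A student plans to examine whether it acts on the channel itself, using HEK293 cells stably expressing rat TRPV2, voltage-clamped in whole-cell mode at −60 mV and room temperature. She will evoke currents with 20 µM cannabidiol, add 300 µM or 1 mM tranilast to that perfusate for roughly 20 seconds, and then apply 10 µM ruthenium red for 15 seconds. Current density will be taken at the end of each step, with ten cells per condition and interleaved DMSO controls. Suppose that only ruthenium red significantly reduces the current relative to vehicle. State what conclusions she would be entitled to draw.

Whole-cell recording reports channel activity directly, so a blocker should reduce the current as it reaches its site. The interleaved DMSO controls account for solvent effects and rundown, and the response to ruthenium red shows that the perfusion works and that inhibition can be detected in these cells.

Could 20 seconds be too short for tranilast to reach a site on the inner face? It is mostly anionic at physiological pH, which slows entry, but it is also a small, lipophilic molecule whose neutral form crosses membranes. For a cell this size, a rough equilibration time is tens of seconds to a few minutes. Moreover, 1 mM is about ten times or more the concentrations commonly used to attribute cellular effects to TRPV2. Even a tenth of equilibration would supply roughly 100 µM inside, so at least partial inhibition would be expected. Slow entry is therefore an unlikely explanation for seeing nothing at either dose.

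She should give the difference from vehicle with its confidence interval, since ten cells per condition cannot exclude a small effect.

She is entitled to conclude that tranilast, at up to 1 mM for about 20 seconds, does not detectably inhibit cannabidiol-evoked rat TRPV2 current at −60 mV. This argues against its being an acute, direct blocker under these conditions, and means that its effects on cells should not by themselves be taken as evidence of TRPV2 block.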